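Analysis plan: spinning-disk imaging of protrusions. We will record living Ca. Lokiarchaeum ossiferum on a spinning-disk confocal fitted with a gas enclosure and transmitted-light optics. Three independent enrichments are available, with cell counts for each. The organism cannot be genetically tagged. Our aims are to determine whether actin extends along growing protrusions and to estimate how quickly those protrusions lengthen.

Actin will be located with original FastAct (SPY650-FastAct). FastAct_X and SiR-actin would be natural choices for eukaryotic cells, but both barely stain this archaeon. Native growth rates will come from unstained cells, because FastAct can cut extension speed by about half. That figure is tentative, so we will estimate it for each enrichment.

1. Split each late exponential or stationary culture, provided Lokiarchaeum exceeds a million cells per millilitre and 20% abundance.
2. Add probe stock at 1:1,000 to one portion. Seal both portions anaerobically in uncoated glass chambers and wait at least three hours.
3. Record near 22 °C under anoxic gas every 10–30 seconds. Use the weakest 640 nm laser setting that reveals stained protrusions, and differential interference contrast for the unstained portion.
4. Register movies on the cell body, draw kymographs along protrusions, and divide length change by elapsed time.

We will accept the label if unstained cells and bacterial partners are dark and 100–250 ng/ml swinholide A dims a separate stained aliquot. The report will give actin distribution, unstained speed, and the stained-to-unstained speed ratio.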